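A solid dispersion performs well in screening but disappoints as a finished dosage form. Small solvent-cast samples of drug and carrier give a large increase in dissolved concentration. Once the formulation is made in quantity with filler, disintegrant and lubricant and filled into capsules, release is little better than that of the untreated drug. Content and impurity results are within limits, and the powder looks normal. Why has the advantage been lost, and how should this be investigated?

Most likely the drug crystallised or separated from the carrier during scale-up. Thin films dry quickly and trap it amorphous, whereas bulk material stays wet and mobile. Assay and appearance won't reveal this.

Run the same non-sink dissolution test on fresh film, bulk dispersion, final blend, emptied capsule contents and intact capsules, at equal doses, with untreated drug as the control. The stage where the advantage disappears points to the cause:

1. If the bulk dispersion is poor, check XRD, DSC and residual solvent. For crystallisation, dry faster, ideally by spray drying, or lower the drug loading. If it is amorphous but coarse, mill gently.
2. If it is poor and was dried with microcrystalline cellulose (MCC), the filler may be holding back even largely amorphous drug. Try drying without MCC and blending it in afterwards. Drying with MCC speeds release in some formulations, so compare both orders and a dry blend at matched composition and granule size.
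3. If only intact capsules are poor, the carrier is probably forming a gel plug. Open one mid-test and look for a dry core. Fill more loosely, with dry MCC and 5 to 10% crospovidone.
4. If the loss appears on blending, suspect magnesium stearate. Use 0.5% with brief mixing, or try sodium stearyl fumarate.
5. If fresh blend works but stored contents don't, suspect moisture-induced crystallisation, and use dry excipients, HPMC shells and desiccant.

If even the film disappoints, the screen flattered it, so rescreen at realistic dose and volume with a precipitation inhibitor such as HPMCAS.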